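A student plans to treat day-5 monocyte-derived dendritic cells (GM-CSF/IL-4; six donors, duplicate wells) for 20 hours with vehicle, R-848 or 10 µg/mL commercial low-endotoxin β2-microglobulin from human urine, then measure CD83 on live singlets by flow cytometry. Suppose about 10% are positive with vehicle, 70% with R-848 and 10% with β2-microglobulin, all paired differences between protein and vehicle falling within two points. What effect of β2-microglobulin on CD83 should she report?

The first question is whether the cells remain exposed to enough protein. At about 11.8 kDa, 10 µg/mL β2-microglobulin is roughly 0.85 µM, or 5 × 10^14 molecules per mL, about five times a normal plasma concentration. A million cells carrying up to roughly a million MHC class I molecules each offer only 10^12 binding sites. Even vigorous macropinocytosis, at roughly a picolitre per cell per hour, would clear only about 2% of a millilitre in 20 hours. Depletion is therefore negligible.

The readout could also hide an effect if it were saturated or taken too early. However, CD83 normally rises within hours of maturation and remains high at 20 hours. The increase from 10% to 70% with R-848 shows that these cells can respond and that the assay has at least 60 points of headroom.

A remaining possibility is that the preparation is inactive, which the R-848 control cannot test. Yet β2-microglobulin is a small, disulfide-stabilised protein that needs no cofactor and is ordinarily stable in neutral medium over this period. Even if half were damaged, roughly 0.4 µM would remain. Concealing a substantial response would probably require most of it to be inactive, and nothing here suggests that. Low endotoxin content is no sign of damage, and it reduces the chance of spurious maturation by a contaminant.

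She should report that 10 µg/mL urinary β2-microglobulin produced no detectable change in the percentage of CD83-positive dendritic cells after 20 hours. Both protein and vehicle gave about 10%, with all six paired donor differences within two percentage points, while R-848 gave about 70%. This is an informative negative result for that preparation, dose and time.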